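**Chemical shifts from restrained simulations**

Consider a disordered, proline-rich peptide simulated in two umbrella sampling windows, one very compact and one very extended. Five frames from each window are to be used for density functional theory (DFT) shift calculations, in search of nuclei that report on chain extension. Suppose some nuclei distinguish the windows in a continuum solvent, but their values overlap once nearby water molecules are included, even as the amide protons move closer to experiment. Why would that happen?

At this depth of sampling, a water shell removes most of the modest separation between such states while improving absolute amide proton shifts. Agreement with experiment is therefore a poor basis for choosing a model meant to discriminate.

The probable explanation is that every frame traps its waters in a different arrangement, broadening each state's shifts. It is also possible that the continuum inflates the gap because it lacks hydrogen bonds to water, so the model that separates better need not be the more accurate one. Proceed as follows.

1. Run an empirical predictor such as PPM or UCBShift-X. These cover fewer nuclei than DFT, but are much faster and separate the states better.
2. For each nucleus, calculate S = |compact mean − extended mean| / pooled standard deviation. Require S > 3.29 and expect most to fail. Include all atom types, since type does not reliably identify the successes.
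3. If DFT is needed, test the solvent choice, because laboratories have not all obtained the same result. Select several residues beforehand, as taking the continuum's best performers would bias the test. Calculate identical frames in COSMO, with a dielectric constant of 78.4, with and without waters within 4 Å.
4. If waters consistently lower S, screen in COSMO alone and accept low amide proton shifts. Retain waters where useful separation is maintained or improved. If neither treatment separates the windows, test other residues. This comparison reveals a loss but cannot explain it.
5. Before relying on a nucleus that loses separation with waters, freeze each peptide frame and average over independent water arrangements until the means settle. If the gap ends up well below its continuum value, set the nucleus aside as a probable false positive. If separation returns, use it as a reporter.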